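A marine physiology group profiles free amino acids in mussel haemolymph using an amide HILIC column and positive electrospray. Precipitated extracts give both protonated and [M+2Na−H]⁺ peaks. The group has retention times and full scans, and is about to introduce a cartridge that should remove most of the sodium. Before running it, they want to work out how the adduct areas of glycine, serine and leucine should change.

Three things must happen for a molecule to be counted as an adduct. It must survive preparation, become a gas-phase ion and carry sodium. Call these proportions recovery R, efficiency E and adduct fraction F. Area is roughly proportional to their product, so, with 1 denoting desalted and 0 untreated:

Area₁/Area₀ ≈ (R₁/R₀) × (E₁/E₀) × (F₁/F₀).

Expecting a smaller peak amounts to considering F alone. However, sodium elutes as a broad band that also suppresses ionization, so removing it raises E. The area grows whenever E₁/E₀ exceeds (R₀/R₁) × (F₀/F₁). With unchanged recovery, a halved adduct fraction is outweighed by anything more than doubled efficiency.

Polar amino acids eluting after sodium can meet this condition even when over 90% of it is gone. Predict increases for glycine and serine if they lie there. Predict a decrease for early, less polar leucine, which probably has less efficiency to regain. Intermediate compounds may not change.

The explanation is unproven, and the pattern rests on limited plasma evidence, so test it in haemolymph:

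1. Locate sodium at m/z 226.95 and place each analyte relative to it.
2. Precipitate 100 µL with 300 µL of cold acetonitrile. Pass the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger, keeping the flow-through.
3. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide.
4. Dry the combined fractions and reconstitute in 100 µL of 90% acetonitrile. Recheck the cluster, since salty haemolymph could overload the cartridge.
5. Compare each ion's absolute area with matched, precipitated-only extracts, and run an extraction blank.
6. Infuse labelled analytes after the column. Plot 100 × (extract signal / solvent blank signal) − 100 for each ion and extract. Negative values show suppression.
7. Require at least five of eight spiked levels within ±15% of nominal, because adduct responses can saturate.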